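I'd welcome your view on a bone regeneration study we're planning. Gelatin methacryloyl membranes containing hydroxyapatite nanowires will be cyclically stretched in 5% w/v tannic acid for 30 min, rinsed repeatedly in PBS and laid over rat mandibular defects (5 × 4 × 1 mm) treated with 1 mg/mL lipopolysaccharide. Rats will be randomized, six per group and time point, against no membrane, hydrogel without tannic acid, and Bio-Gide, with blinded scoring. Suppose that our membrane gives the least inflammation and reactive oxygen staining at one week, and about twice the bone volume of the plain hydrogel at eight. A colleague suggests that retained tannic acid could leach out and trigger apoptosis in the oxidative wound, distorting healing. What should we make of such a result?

I'll start with what the colleague's mechanism predicts. Tannic acid can be pro-oxidant and cytotoxic at high free concentrations, and some will leave the membrane. But repeated rinsing removes much of the loose fraction, and the remainder is bound to gelatin and mineral and should be released gradually. Enough apoptosis to dominate healing should give tissue damage and poorer bone formation, whereas the supposed result is less oxidative staining and twice the bone. Killing inflammatory cells could conceivably make the first week look quiet, but indiscriminate toxicity would also hit bone progenitors. Any harm is already included in the net outcome.

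Next I ask whether the measurements treat both hydrogels equally. If the tanned membrane lasts longer, its hydroxyapatite might be counted as bone on micro-CT, and that error would not cancel. To explain a doubling, though, the remnant would have to contribute as much apparent bone as the whole control defect regenerated. A thin, hydrated membrane with dispersed nanowires should generally fall below a bone threshold, and it lies over the defect, so I think this is unlikely.

The two hydrogels also differ in stiffness, swelling and persistence as a barrier, alongside antioxidant activity. Those differences could contribute substantially, but they are properties of the membrane being tested. They limit what I can say about mechanism without undermining the comparison, particularly as the defects and lipopolysaccharide challenge are the same across groups.

I would take the result as good evidence that the membrane reduces early inflammation and oxidative stress and roughly doubles bone regeneration relative to plain hydrogel in this model. Leaching-induced apoptosis is not a persuasive reason to discount it. I would credit the finished membrane as a whole, since assigning the benefit specifically to stretching would need an unstretched, tannic acid-treated group.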